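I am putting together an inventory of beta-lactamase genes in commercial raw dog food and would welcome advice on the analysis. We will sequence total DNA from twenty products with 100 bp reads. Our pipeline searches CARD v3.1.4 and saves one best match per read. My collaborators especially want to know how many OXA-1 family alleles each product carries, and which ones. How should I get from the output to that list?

The database release matters here, because v3.1.4 lists two shortened copies of the 831 bp OXA-4 under their own names, OXA-140 (705 bp) and OXA-33 (768 bp). A read inside either fits OXA-4 just as well, and saving one match conceals the tie. Reads that assemble into OXA-4 end up mainly under those two names and OXA-31, with the short entries possibly favoured by how equal hits are ordered. Your inventory could show three alleles and miss the one present.

I would proceed as follows.

1. Run the search, then align every leading reference against its family. Record length as well as identity, and note all full-length alleles containing each short entry. Inspect your other beta-lactamase families too, in case they have similar entries.
2. Repeat the search keeping tied hits. This shows how ambiguous the labels are, although it cannot choose among them.
3. Assemble each product separately and compare complete genes with the references, looking at reference coverage and the next-best matches. This gives you a practical basis for a name, though I would not promise any particular gain in accuracy over best matches.
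4. Where assembly is incomplete, look for reads spanning the positions that distinguish the alleles. An OXA-140 label is insufficient, since shared stretches also match relatives of OXA-4.
5. Test whether the short labels can point to an allele at all. Simulate separate sets of 100 bp reads from full-length OXA-4, OXA-1, OXA-31 and the other close relatives, and process them with your usual settings. The test passes only if OXA-4 alone generates those labels.
6. If it passes, try combining OXA-33 and OXA-140 with OXA-4, counting each read once and listing the combined labels. Keep OXA-4 as the candidate even if it has few direct hits and OXA-1 is more familiar.

List alleles supported by step 3 or 4. Enter the other positive products as "OXA-1 family", adding "candidate OXA-4" where the short labels appear and step 5 passed.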